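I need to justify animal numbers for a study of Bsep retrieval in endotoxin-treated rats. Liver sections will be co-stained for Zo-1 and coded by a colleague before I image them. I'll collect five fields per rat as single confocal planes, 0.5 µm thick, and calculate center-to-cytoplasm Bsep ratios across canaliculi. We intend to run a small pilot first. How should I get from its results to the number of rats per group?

Reviewers often worry about biased choice of fields, but coding the slides keeps you from favouring either group.

Your calculation will rest on something less obvious, a measuring window that isn't always filled by the thing being measured. Wherever a section is thin enough to pass between labelled structures, a low value may record either a gap or a real loss. A power calculation inherits that ambiguity as a smaller effect relative to the noise.

Your central window can land on microvilli or on bare lumen, which is the probable, though untested, reason that it discriminates less well in rat liver. A pilot scored this way could lead you to request more rats than necessary, or to abandon the study.

Base the calculation on junctional Bsep relative to nearby cytoplasm, with the center excluded. Extract profiles 8 µm long and 0.3 µm wide across straight, unbranched canaliculi. Using only Zo-1, require peaks matched within 15% and a valley under 20% of the lower peak, then keep the best 20–30 per image by symmetry and valley depth. On both sides, sum Bsep over 0.5 µm at the peak (M), the next 0.5 µm outward (N), and 1 µm deeper in the cell (F). Average M/(N + F) for each pilot rat, and calculate group size from the variation between those averages and the smallest fall that you care to detect.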